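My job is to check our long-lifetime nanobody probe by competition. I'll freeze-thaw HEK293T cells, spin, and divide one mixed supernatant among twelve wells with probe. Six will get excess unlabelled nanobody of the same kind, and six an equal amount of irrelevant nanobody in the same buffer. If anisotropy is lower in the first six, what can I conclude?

I'm comparing groups on a number that binding isn't alone in raising. Clear lysate retains DNA and RNA, which may slow free probe, so a preparation richer in them can seem richer in target. That's why lysates get nuclease before their background is blamed on optics or used for a detection limit.

A false contrast needs one group to have more of the interfering material, however. All my wells come from one supernatant at one dilution, so that imbalance is absent.

I'll run it as planned and compare the two means. A clear drop will mean that the probe binds something in the lysate at sites for which its unlabelled twin competes.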